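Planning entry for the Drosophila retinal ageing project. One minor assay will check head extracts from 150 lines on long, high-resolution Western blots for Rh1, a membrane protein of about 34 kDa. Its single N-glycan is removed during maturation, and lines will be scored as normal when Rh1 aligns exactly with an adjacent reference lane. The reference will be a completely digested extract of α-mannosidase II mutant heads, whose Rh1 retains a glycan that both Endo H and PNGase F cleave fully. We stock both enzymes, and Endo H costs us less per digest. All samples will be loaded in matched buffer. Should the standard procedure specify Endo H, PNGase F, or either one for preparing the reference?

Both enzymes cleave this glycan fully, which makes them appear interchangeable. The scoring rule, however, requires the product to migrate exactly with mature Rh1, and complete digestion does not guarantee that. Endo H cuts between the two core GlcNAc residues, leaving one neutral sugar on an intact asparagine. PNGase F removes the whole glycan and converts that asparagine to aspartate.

The blots are to be long and highly resolving, so could one leftover sugar show? It adds about 0.2 kDa, or 0.6 percent of the mass. On a gel spreading a tenfold mass range over 15 cm, that is roughly 0.4 mm, and altered SDS binding could make it more. Since mature Rh1 has lost its glycan, an Endo H reference could sit just above every normal sample. The aspartate left by PNGase F adds only one dalton, though its charge might also affect mobility.

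Calculation cannot decide whether either difference will be visible. That is known only from running such digests, and the evidence is limited: Endo H-treated Rh1 can run slightly above the PNGase F product, which serves as the sugar-free standard. Only the reference needs digesting, so the cheaper enzyme would save little while putting all 150 scores at risk.

Specify PNGase F only, because the GlcNAc left by Endo H risks making normal lines look misaligned. On the first blot, run wild-type extract beside the reference to confirm that the aspartate causes no offset.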